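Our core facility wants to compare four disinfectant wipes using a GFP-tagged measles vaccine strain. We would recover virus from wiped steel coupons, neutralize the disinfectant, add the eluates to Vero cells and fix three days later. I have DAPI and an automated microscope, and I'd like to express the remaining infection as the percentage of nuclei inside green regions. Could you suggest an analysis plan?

Taken at face value, that percentage could make a wipe look better than it is, because any infected syncytium without GFP would be scored as uninfected cells. Measles virus fuses and kills Vero cells. In L929 cells, the similarly destructive MHV-A59-GFP leaves some syncytia dark, most likely because GFP disappears as cells die. That has been seen without being counted, and it may or may not happen with your virus, so check before comparing wipes.

Begin with timing. Using eluate from an unwiped coupon, follow GFP and Annexin V hourly for 48 hours, and extend the run if the signal hasn't peaked. Fix when GFP is close to its maximum and death has yet to rise sharply. Look for dark clusters even then, since good timing isn't known to eliminate them.

The main addition is a second analysis that ignores the green channel. Have the software outline unusually tight groups of DAPI nuclei, using a width above 40 μm as a starting rule. Record their number beside GFP area and total nuclei. Trust the settings once the outlines agree with your eye, uninfected wells give few detections, and a known measles inhibitor moves the count toward that level.

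Then compare GFP-negative clusters in infected wells with those in equally dense wells given virus-free, neutralized eluate. If you can, stain for measles antigen to separate infected syncytia from clumps.

Should the dark clusters prove specific to infection and you need one number, try the nuclei lying in either a GFP region or a syncytium, counted once each, divided by all nuclei. This score is untried, so validate it against the antigen stain.

If virus-free wells show as many dark clusters, adjust the detector or switch to antigen. If dark clusters are scarce, keep your original percentage with nuclear counts. If they are plentiful and depend on infection, judge the wipes on syncytia, GFP area and cell number together.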